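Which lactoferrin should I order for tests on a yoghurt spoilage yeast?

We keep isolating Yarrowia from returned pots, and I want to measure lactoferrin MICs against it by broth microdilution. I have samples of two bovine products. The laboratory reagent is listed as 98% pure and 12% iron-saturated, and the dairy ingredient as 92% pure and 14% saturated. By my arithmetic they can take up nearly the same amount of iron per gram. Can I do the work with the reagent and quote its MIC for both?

Test both products, check each for fragments, and vary iron within each one. Matching iron capacity does not mean matching potency. Largely intact lactoferrin can need about 8 to 16 times the concentration of a fragment-rich, low-iron powder, even when it carries less iron. The likely reason is that some fragments are far more antifungal than the whole protein.

1. Start with SDS-PAGE, which is your best guide to a large difference. Load about 2 and 100 μg of each lot, because minor fragments may appear only in the overloaded lane. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Reagent grades can contain fragments too.
2. Split each product three ways. Leave one portion alone. Dialyse another against pH 3 citrate for a day and water for a day. Give the third ferric nitrilotriacetate at two irons per protein, then dialyse it.
3. Measure protein again so that dilution does not pass for lost activity. Measure iron by ICP-MS, and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
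4. Run all six portions together in one medium with one endpoint, going up to about 1,024 μg/ml.
5. Compare the two depleted portions for the effect of source, and the three portions of each product for the effect of iron. A single twofold difference is inconclusive.

A powder may stay active after dialysis and lose its activity with iron. Neither result rules out fragments, since they may be retained in the bag, and iron loading may limit peptide release by protecting the protein from proteolysis.

The expected gap rests on few products, and the link to fragments is correlational. You can check it by testing size fractions. Confirm your choice in yoghurt too, as broth results may not carry over.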